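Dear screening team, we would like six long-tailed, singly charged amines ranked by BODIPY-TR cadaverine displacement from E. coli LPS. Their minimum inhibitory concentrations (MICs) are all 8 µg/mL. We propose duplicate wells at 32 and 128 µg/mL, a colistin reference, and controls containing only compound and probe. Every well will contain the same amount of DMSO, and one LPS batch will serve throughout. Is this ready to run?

Thank you for the request. Solvent is the usual concern, but matching the DMSO takes care of it. We are less happy that these detergent-like molecules appear only at high doses. With substances that tend to cluster, a large dose can yield less than a small one. One greasy antibacterial peptide clears bacteria around a lightly loaded agar well and leaves them growing around a heavily loaded one, for unknown reasons.

Your doses, at four and sixteen times the MIC, could likewise read falsely low and scramble the ranking.

On the little evidence available, amines like yours give substantial displacement at a quarter of the MIC, and can start losing fluorescence at about double the MIC, even under their critical micelle concentration. Released probe probably quenches itself in mixed amine–LPS micelles. Your controls lack LPS and so could miss this, while colistin doesn't show the decline. Please change the order to 1, 2, 4 and 8 µg/mL. We will report any falling points but exclude them from fits, and rank the ascending portions at matched molarity.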